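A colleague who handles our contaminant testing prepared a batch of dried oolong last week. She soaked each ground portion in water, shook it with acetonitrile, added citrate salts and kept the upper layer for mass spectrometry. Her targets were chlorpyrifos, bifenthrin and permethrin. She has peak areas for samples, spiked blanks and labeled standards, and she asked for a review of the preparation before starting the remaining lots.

Her preparation is appropriate, and the soak should stay.

Wetting tea can cost signal when the targets are bases such as atropine and scopolamine. At the citrate pH of about 5 to 5.5, those compounds are over 99% protonated and probably remain in the aqueous layer. For them, the starting point would be about 30 minutes of shaking in acetonitrile alone.

Her three targets, however, are hydrophobic and uncharged at that pH. They pass readily into acetonitrile, so the lower layer will not hold them back. Water does its usual job here, swelling the leaf so that solvent can reach the residues. Leaving it out could lower the yield from real samples.

She can process the remaining lots in the ordinary way.

1. Weigh 2 g of ground tea, add 10 mL of water, and let it stand for about 30 minutes.
2. Add 10 mL of acetonitrile and the internal standards, then shake vigorously for 15 minutes.
3. Add 4 g of magnesium sulfate, 1 g of sodium chloride, 1 g of trisodium citrate dihydrate and 0.5 g of disodium hydrogen citrate sesquihydrate. Shake immediately for one minute to prevent clumping.
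4. Centrifuge at about 3,600 × g for five minutes.
5. Mix 6 mL of the upper layer with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate, and centrifuge again.
6. Analyze the cleaned extract promptly against matrix-matched calibrants, since tea components can alter the response.

Each batch should include the normal blank and spiked control. Provided those meet the laboratory's acceptance criteria, she can report the results, and last week's samples need no repeat extraction.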